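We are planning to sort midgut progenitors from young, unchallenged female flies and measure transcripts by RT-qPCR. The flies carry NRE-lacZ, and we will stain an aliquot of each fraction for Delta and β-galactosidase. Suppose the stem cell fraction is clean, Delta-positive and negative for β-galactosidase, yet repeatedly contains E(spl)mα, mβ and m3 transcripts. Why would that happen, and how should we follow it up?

That result would fit the known behaviour of these cells. Midgut stem cells express all three genes, their expression depends on Notch, and NRE-lacZ misses it. Sorting the cells does not make a blank reporter any better as evidence that the pathway is off.

The signalling behind the expression is less certain. Stem cells might have steady, low Notch activity, or they might experience brief pulses. Your two measurements would not distinguish these, or establish why the synthetic construct stays blank.

I would follow up in intact tissue, where dissociation and stray enteroblasts in the tube cannot affect the answer.

1. Use E(spl)mβ-lacZ females of matching age and condition. This change matters most, because that reporter shows stem cells faintly as well as enteroblasts strongly.
2. Stain with Cappel anti-β-galactosidase at 1:6,000 and DSHB anti-Delta at 1:300. Let Delta define stem cells, since being lacZ-positive no longer makes a cell an enteroblast.
3. Acquire reporter-free guts under identical conditions to establish background. Include stem cells that touch no bright cell, to rule out spillover.
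4. Test dependence with Notch RNAi under a temperature-controlled progenitor driver. Keep the cross at 18°C, then transfer adults at 3 to 5 days old to 29°C for 7 days. Treat controls without RNAi alike, and collect cells from both groups for your qPCR too.
5. Verify the knockdown and check that the faint label is gone. Do not assign a surviving signal to Notch. Bear in mind that you will be sampling stem-like tumours, whose cells have a different state and different neighbours from normal stem cells.

Read the staining qualitatively. β-galactosidase is long-lived, and its intensity need not reflect how much signalling is happening now. If the signals fall away with knockdown, describe your fraction as NRE-lacZ-negative stem cells with Notch-dependent target expression.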